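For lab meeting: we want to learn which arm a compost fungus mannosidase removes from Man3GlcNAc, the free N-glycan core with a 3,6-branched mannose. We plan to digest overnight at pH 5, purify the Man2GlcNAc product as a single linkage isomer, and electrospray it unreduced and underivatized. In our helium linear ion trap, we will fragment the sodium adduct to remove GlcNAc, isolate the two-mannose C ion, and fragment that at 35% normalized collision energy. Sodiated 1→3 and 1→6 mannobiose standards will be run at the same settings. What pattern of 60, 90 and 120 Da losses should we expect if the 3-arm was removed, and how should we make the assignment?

Removing the 3-arm leaves Manα1→6Manβ1→4GlcNAc, whereas removing the 6-arm leaves Manα1→3Manβ1→4GlcNAc. Either gives a sodium adduct at m/z 568, and loss of the 203 Da GlcNAc residue gives the C ion at m/z 365.

That ion has a free hemiacetal on the formerly branching mannose, so the ring can open and undergo linkage-dependent retro-aldol cleavage. A mannose attached at O6 is retained through losses of 60, 90 and 120 Da, giving m/z 305, 275 and 245, usually in decreasing abundance. Substitution at O3 obstructs the route to the 60 and 120 Da losses, leaving mainly m/z 275 alongside water loss and glycosidic cleavage. The 90 Da loss alone therefore cannot distinguish them.

The sample ion is made by fragmentation, while the standards come directly from solution, so it could start with more internal energy. However, resonant excitation acts on the selected precursor, and helium cools the product before the next activation. Its anomeric composition may also differ, since the core mannose was β-linked. That can shift intensities, especially dehydration relative to ring cleavage, but does not move the substituent that determines which cleavages are available. The free mannobioses are thus suitable references for the pattern, without requiring identical ratios.

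Cross-ring fragments from the 4-linked GlcNAc cannot confuse the result because that residue is gone before the diagnostic step, and the Man-GlcNAc Y ion at m/z 406 lies well outside the isolation window. A 1→6 product could mask some 1→3 product in a mixture, but purification to a single isomer removes that concern.

None of these differences poses much risk of reversing the assignment, so the experiment can proceed as planned. Strong m/z 305 with 275 and 245, matching the 1→6 standard, means the 3-arm was removed. Predominant 275 among the cross-ring fragments, with little 305 or 245, matching the 1→3 standard, means the 6-arm was removed.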